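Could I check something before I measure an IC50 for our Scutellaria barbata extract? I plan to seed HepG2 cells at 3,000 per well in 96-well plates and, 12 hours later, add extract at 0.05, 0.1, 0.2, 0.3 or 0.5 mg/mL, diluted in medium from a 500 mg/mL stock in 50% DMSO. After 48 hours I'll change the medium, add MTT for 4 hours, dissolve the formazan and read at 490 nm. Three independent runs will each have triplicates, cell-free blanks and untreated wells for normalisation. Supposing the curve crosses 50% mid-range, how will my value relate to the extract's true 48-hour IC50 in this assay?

Treated and untreated wells differ in more than extract, since only the treated ones receive DMSO. Any solvent toxicity would rise with dose, survive normalisation and make the extract look too potent. However, the top dose is a 1,000-fold dilution of a stock containing 50% DMSO, giving 0.05%, and a crossing at 0.2 to 0.3 mg/mL corresponds to only 0.02 to 0.03%. HepG2 growth generally starts to suffer appreciably at roughly 0.5 to 1% over this period. The solvent near the IC50 is about twenty or more times lower, so the lack of a vehicle-matched control should not noticeably shift the value.

The other difference is that the extract is coloured and contains flavonoids that can reduce MTT without cells. Blanks containing only medium would not cancel this signal, which would inflate apparent viability and raise the IC50. Here, though, the medium is changed before MTT is added, removing nearly all the extract. The residue would have to generate a sizeable fraction of the signal from cells that have grown for two and a half days, which is unlikely after thorough aspiration. Reading at 490 nm is off the formazan peak, but that lowers treated and control signals proportionally and does cancel.

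With the curve crossing 50% mid-range, the measured value should be a sound estimate of the extract's true 48-hour IC50 in this assay, within ordinary run-to-run scatter and with no material bias from DMSO. The plan can proceed as written, fitting blank-subtracted, normalised absorbance against log concentration.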